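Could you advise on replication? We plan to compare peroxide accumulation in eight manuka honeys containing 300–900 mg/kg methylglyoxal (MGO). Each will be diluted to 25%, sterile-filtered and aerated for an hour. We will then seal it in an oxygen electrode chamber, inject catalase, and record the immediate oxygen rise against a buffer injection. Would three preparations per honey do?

Your answer depends on one reagent's effect, which misleads if that reagent also acts on something else feeding the signal. The zinc chelator TPEN, for instance, also removes copper, confusing the two metals' roles.

In bacterial growth assays, catalase can shorten the delay caused by MGO, inflating peroxide's apparent share. That is why they need matched MGO controls and 24-hour curves. But the error requires growing cells for MGO to inhibit. You are measuring oxygen released from peroxide in a sterile solution, so that route is absent.

Go ahead with three independent dilutions per honey, and use their scatter to decide whether you need more. Keep incubation time and temperature constant, calibrate with peroxide standards, and count two peroxide molecules for each oxygen molecule released. Report the results as peroxide concentrations.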